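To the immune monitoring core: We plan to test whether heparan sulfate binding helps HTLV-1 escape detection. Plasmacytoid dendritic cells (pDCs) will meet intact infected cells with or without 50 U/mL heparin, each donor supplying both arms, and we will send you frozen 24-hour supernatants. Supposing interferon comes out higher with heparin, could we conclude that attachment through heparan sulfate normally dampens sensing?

Donor variation is the usual objection, but your paired arms take care of it. Our concern is that the inference assumes a soluble decoy can compete for something lodged in a surface layer. Such layers can shelter their contents, and a decoy with repeated binding sites can act as an adhesive, changing the response without blocking anything.

In your wells, virions sit in the infected cell's matrix, which heparin probably bridges to the pDC. Interferon would rise, and you would report an escape mechanism without ever having interrupted attachment.

So that conclusion would not follow. Although the evidence is modest, more contacts and more interferon are what to expect from heparin on intact HTLV-1-infected cells, with transmission not measurably altered. Please add a parallel low-adherence plate with fluorescent infected cells. Harvest gently at 4–5 hours, fix and stain for CD123, and we will image about 8,000 events to count true conjugates. Also give pDCs a soluble TLR7 agonist with and without heparin. More conjugates and interferon alongside an unchanged agonist response would support adhesion. Include the envelope's receptor-binding domain to show what inhibition looks like, and assay transmission on its own before describing the virus as blocked.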